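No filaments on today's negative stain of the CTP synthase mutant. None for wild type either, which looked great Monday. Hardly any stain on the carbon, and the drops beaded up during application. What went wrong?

Your grids were most likely still hydrophobic because the glow discharge was skipped, failed or had worn off. Beading drops and almost no stain mean the carbon wasn't wetting, and losing the wild type too fits that. Today's result tells you nothing about the mutant yet.

Glow discharge fresh grids, carbon side up, for about 30 to 60 seconds at 15 to 25 mA, or at Monday's settings, and use them within 30 minutes. Check that you can see the purple glow and that nobody has changed the program. Before using any protein, put 3 µL of buffer on a spare treated grid. It should spread readily and leave a thin, even film when blotted.

If it still beads, try another discharge unit or a brief, gentle plasma clean, then another box of grids, since old or contaminated carbon can be hard to wet. With plastic-backed grids, also make sure you're loading the carbon face. If no unit is working, float grids on 1% Alcian blue for about a minute and rinse well with water.

Once the grids wet, repeat wild type under Monday's conditions alongside the mutant. Apply 3 to 4 µL for a minute, blot from the edge, touch to two drops of stain and hold on a third for about 30 seconds. Leave a thin film to dry. Make up the assembly reactions with fresh nucleotides and match Monday's incubation time, since substrate turnover can change CTP synthase assembly.

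If the stain then looks good but wild type still has no filaments, look at the background. Plenty of free tetramers points to assembly conditions, so check nucleotides and magnesium, including in the dilution buffer, and skip any water washes. Nearly bare carbon points to too little protein, so spin the stock and remeasure it, or thaw a fresh aliquot.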